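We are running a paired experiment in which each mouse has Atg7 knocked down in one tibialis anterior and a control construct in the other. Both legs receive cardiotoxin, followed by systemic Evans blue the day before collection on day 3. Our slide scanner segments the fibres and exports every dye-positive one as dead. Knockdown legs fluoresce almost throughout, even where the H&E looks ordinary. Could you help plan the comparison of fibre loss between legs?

Change the scanner's classification before running paired statistics. Evans blue, like IgG, reports membrane permeability, so the export may be pooling dead fibres with living ones, mainly in the knockdown leg.

1. Add laminin and nuclear channels. Calibrate dye background and fibre size on uninjured muscles carrying each construct.
2. Split the positive objects. Label those with normal size and outline, peripheral nuclei and no adjacent infiltrate as leaky. Label those surrounded or invaded by cells, usually small or distorted, as necrotic. Give regenerating and ambiguous objects their own bins.
3. Verify the labels blind against H&E.
4. Express each class as a percentage of all fibres in the section, then calculate differences within each mouse.
5. Add a day 6 cohort and examine the corresponding outer tissue. Full-sized, IgG-negative fibres with peripheral nuclei favour recovery. Small fibres with central nuclei and embryonic myosin mean replacement.

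Survivable leakage has only narrow support in autophagy-attenuated muscle, and your knockdown may behave differently. Until you have checked, label the exported number "dye-permeable fibres".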